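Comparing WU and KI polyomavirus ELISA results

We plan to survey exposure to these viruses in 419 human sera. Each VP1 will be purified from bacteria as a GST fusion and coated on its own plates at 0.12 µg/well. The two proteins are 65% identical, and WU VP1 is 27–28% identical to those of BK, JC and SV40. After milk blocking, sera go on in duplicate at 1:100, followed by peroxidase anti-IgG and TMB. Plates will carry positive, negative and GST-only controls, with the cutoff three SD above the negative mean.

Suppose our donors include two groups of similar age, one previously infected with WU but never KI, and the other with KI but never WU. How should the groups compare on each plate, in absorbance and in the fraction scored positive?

My first question is whether 65% identity is enough for antibodies against one VP1 to light up the other plate. It sounds high, but the location of the shared residues matters. Polyomavirus VP1 is most conserved in its folded core and subunit contacts, whereas infection mainly raises antibodies against the exposed loops, which diverge most. A few substitutions within an epitope can abolish binding. Even BK and JC, whose VP1 proteins are more alike than this pair, can largely be distinguished serologically.

A GST fusion adsorbed to plastic may expose some conserved surfaces that a virion hides, so I can imagine weak cross-binding in some sera. A tight cutoff could turn a few of those into borderline positives. To erase the difference between groups, though, shared epitopes would have to account for a substantial part of most donors' responses, which I think unlikely. At 27–28% identity, antibodies to BK, JC or SV40 should contribute still less on the WU plate.

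I also wonder about antibodies to GST or bacterial contaminants, since these would raise readings on both plates. They would have to be both common and strong to obscure the pattern, and I have no reason to expect that, or to expect more in one group. Running doubtful sera in the GST-only wells would reveal most such binding.

So I expect a reciprocal pattern. On the WU plate, the WU-only group should have clearly higher absorbance and be mostly positive, while the KI-only group sits near the negative controls with few positives. On the KI plate, the groups should swap places. I wouldn't expect identical signal heights on the two plates, because coating and antigen folding can differ. In the wider survey, I would read strong reactivity on both plates, with low GST background, as probable infection with both viruses.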